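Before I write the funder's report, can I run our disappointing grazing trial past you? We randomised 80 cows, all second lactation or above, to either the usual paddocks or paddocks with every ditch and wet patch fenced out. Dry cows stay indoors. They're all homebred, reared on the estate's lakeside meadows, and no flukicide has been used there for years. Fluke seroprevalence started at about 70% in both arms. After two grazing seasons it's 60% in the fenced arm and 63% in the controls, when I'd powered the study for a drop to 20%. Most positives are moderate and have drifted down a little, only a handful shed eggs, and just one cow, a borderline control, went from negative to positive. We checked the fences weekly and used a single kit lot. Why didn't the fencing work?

The fencing may be fine, but this trial couldn't show it. Your cows were most likely infected as youngsters on the lakeside meadows. Without treatment, many can stay seropositive for years, probably because a few surviving flukes sustain the antibodies, so even perfect fencing was unlikely to reach 20% in two seasons. Moderate, falling readings and few egg shedders fit that. With only one borderline conversion among roughly 12 negative controls, there was apparently little transmission for fencing to prevent.

Before writing, test about 20 heifers coming off those meadows, before they reach the cow paddocks, and look for snails there. Seroprevalence near 70% would strongly support this explanation. Also plot the cows' readings against age, expecting a decline. Coproantigen on positive cows can confirm live fluke, though it can't date the infection and may miss light burdens.

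Report the null result as inconclusive about fencing, since seroprevalence probably reflected earlier exposure. Next time, randomise seronegative youngstock across replicated fenced and unfenced meadow plots, and measure seroconversion.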